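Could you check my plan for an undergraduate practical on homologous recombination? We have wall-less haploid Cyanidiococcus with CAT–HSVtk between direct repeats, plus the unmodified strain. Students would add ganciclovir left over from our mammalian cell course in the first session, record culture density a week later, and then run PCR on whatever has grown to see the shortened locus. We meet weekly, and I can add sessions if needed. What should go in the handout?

Change the compound before you print anything. Although ganciclovir is effective in mammalian cells and even in the related alga Galdieria, your strain will go on multiplying in it. The class would mostly be amplifying DNA from cells that never recombined.

Buy 5-FdU, sold as floxuridine or 5-fluoro-2′-deoxyuridine. Check the label, because 5-fluorouracil and 5-fluoroorotic acid are different chemicals. It is cytotoxic, so have staff prepare the solutions.

On day 0, students inoculate each strain into MA with either no drug or 10 µg/mL 5-FdU, leaving out chloramphenicol. On day 7, they should find the treated cassette strain largely dead and the unmodified strain alive. Tell them in bold type to return every flask to the incubator. Around day 21, they can begin isolating clones from the regrowth.

Reserve later sessions for flanking PCR, cassette-specific PCR and a chloramphenicol sensitivity test, which distinguish true excision from a broken kinase gene. Rehearse beforehand with half and double the dose as well, since these conditions are established for just one background.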